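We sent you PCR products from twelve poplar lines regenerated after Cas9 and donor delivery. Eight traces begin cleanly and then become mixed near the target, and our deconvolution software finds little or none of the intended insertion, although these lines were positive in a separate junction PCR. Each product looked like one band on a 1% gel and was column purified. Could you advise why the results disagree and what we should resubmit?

Most likely, these lines mainly carry small indels, which mix the traces, while any insertion is rare or underamplified. Junction PCR detects trace amounts, and a 1% gel cannot resolve small indels. Deconvolution also misses long insertions, and donor DNA can produce false junctions.

Please send the following:

1. Submit products made with both primers outside the homology arms, allowing enough extension time for the insertion. Long-read amplicon sequencing is best, or Sanger sequence gel-purified bands or about ten clones per line.
2. Include both junction products, each made with one primer outside the arm. Check that wild-type DNA spiked with donor gives no band.
3. Add the untransformed parent's amplicon, since natural poplar indels also mix traces.

Sample two separate shoots per line. If they disagree, suspect chimerism and regenerate from the positive tissue.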